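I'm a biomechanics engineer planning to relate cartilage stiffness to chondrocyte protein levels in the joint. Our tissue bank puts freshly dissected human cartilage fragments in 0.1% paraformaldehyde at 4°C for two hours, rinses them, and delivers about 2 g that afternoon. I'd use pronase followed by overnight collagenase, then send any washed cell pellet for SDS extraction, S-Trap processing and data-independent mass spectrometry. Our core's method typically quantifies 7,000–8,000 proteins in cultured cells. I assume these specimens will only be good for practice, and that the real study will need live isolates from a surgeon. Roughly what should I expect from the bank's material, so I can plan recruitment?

The target is protein abundance in chondrocytes within the joint, whereas the instrument sees what remains after fixation, overnight digestion and extraction. Fixation is the obvious worry, but 0.1% paraformaldehyde for two cold hours is very mild, at about a fortieth of the usual histological concentration. Crosslinking should be sparse enough for collagenase to release cells and hot SDS to extract them, leaving most peptides unmodified.

Quantity is unlikely to be limiting. Two grams of cartilage contains millions of cells, so even modest recovery should provide the micrograms required. Residual matrix may reduce depth, but that also affects live isolates. The more serious uncertainty is whether lightly fixed cells leak protein or admit pronase. Formaldehyde does not extract membrane lipids, and pronase acts while most cells remain within matrix, so partial losses, especially of surface proteins, seem likelier than wholesale destruction.

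That leaves the premise that live isolates are the more faithful material. Living chondrocytes would spend the night warm, unloaded and losing their matrix, while continuing to make and degrade proteins. Their response could alter the very mechanosensitive pathways being related to stiffness, without lowering the protein count. Light fixation should suppress much of that response, so the bank's cells may represent the joint better.

A reasonable expectation is roughly 5,000 to 7,000 quantified proteins, close to live isolates from comparable tissue and possibly reaching the core's usual range. Useful depth is likely, although the exact figure is an estimate. Plan around the bank's specimens as real study material, and defer surgical recruitment for proteomics. First confirm yield and intracellular protein coverage in about three donors, and arrange to measure stiffness on adjacent unfixed tissue, since even light crosslinking could change the mechanics.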